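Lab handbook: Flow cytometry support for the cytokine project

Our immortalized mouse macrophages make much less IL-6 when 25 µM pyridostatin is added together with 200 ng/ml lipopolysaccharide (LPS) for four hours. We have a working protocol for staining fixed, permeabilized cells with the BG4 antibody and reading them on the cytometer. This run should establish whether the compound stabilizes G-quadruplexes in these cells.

1. Build the run around two samples that never receive LPS: vehicle and pyridostatin. LPS added with or before the ligand can erase the BG4 increase while cytokines remain suppressed, so copying the IL-6 conditions can make a working compound look inactive. This affects cytometry just as it does microscopy.
2. Keep the cell line, dose and four-hour exposure, so that the answer applies to your assay. Check viability with LPS present, because the combination is more toxic than the ligand alone.
3. Gate on single cells and divide mean BG4 fluorescence with pyridostatin by that with vehicle. Run three independent experiments, since stabilization is supported by a ratio that is consistently above one.
4. If you have spare tubes, include LPS alone and both agents together. The evidence for this interaction comes from one line, and these tubes reveal whether yours shares it.
5. Report a positive result as stabilization at this dose in unstimulated cells. It does not establish that quadruplexes stay elevated under LPS or cause the fall in IL-6.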